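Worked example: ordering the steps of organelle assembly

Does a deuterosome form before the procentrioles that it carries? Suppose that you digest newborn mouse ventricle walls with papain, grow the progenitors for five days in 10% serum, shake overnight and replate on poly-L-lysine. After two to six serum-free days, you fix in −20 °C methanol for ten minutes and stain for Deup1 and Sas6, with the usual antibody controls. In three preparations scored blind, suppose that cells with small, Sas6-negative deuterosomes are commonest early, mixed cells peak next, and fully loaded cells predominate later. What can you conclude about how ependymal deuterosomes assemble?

Let's draw the two possibilities. If deuterosomes and procentrioles appear together, even early deuterosomes should carry Sas6. If the scaffold comes first, we should see bare Deup1 foci, then cells containing both bare and loaded foci, then mostly loaded ones. Our time course matches the second prediction.

Could culture have created the bare stage? Papain treatment and replating disturb cells, but digestion occurred at least a week before scoring, and these cultures ordinarily go on to make functional motile cilia. For an artefact to explain our result, it would have to change the assembly order in much of the population while still producing an orderly progression to loaded structures. A change in pace is plausible, but we have no particular reason to expect a change in order.

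We should also ask whether Sas6-negative means not yet loaded. Deuterosomes that have released their centrioles could be negative too, but those should become commoner late, whereas ours are small and peak early. General staining failure is also a poor explanation, since mixed cells contain positive and negative deuterosomes under identical conditions. A few Sas6 molecules could escape detection, but assembled cartwheels normally stain well after methanol fixation.

We can therefore conclude that, in these cultured ependymal cells, deuterosomes generally appear as small Deup1-positive structures before acquiring detectable Sas6-positive procentrioles, and that loading is not simultaneous throughout a cell. We infer this sequence from fixed populations, so establishing where an individual deuterosome originates or how long it takes to load would require live tracking.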